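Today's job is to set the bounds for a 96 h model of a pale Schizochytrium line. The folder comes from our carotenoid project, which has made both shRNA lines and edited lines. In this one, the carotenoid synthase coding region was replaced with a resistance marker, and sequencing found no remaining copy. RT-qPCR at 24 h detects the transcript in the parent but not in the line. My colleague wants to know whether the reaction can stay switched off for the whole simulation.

A missing qPCR signal can come about because a transcript is being destroyed or because it is never made. Which of those I am looking at determines whether I can carry a first-day result forward.

With one of the shRNA lines, the gene would still be active, and I would expect its message to creep back during the culture even with a dependable promoter on the hairpin. That may happen because Schizochytrium has no RNA-dependent RNA polymerase to boost silencing. I would tentatively take about 20 points off a strong early knockdown, roughly what adding the polymerase gives back at 96 h.

This line has lost the coding region altogether, though. There is no template from which the message could return, so the persistence of silencing has no bearing on it. A discount would give the model an enzyme that the cells cannot make.

I will mark the gene as deleted, make the routine check that no isoenzyme is assigned to its reaction, and set both flux bounds to zero from inoculation to 96 h.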